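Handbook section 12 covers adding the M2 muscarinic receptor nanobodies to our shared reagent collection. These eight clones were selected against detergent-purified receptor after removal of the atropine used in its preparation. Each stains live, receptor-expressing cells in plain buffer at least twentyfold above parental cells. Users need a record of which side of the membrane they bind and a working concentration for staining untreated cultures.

1. Record all eight as extracellular, because they specifically stain intact cells. Rescreening with the purification ligand and other drugs matters before rejecting clones that bind in detergent but fail on cells, since those may need an occupied pocket. Every clone here already works without a drug.
2. Titrate each in plain buffer at 4°C, because this matches the intended use and limits internalization.
3. Exclude dead cells and run parental controls, so that nonspecific staining does not distort the curve.
4. List the lowest concentration giving near-maximal specific signal, since more mainly adds background.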